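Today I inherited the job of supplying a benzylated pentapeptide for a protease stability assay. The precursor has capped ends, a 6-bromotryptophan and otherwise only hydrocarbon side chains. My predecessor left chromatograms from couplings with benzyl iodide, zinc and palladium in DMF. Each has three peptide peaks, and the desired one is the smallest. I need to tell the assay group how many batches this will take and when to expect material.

Traces like these often arise when a hydrophobic peptide never properly dissolves in DMF. Coupling stalls, some bromide survives, and some is reduced to plain tryptophan. I will look for that by-product 78 Da under the bromine-79 precursor. Scheduling from these runs would commit me to repeating a poor reaction, and I cannot count on a hotter bath to fix it.

My first task is therefore a dissolution check at reaction concentration, in DMF and in 3:2 DMF/DMSO. The chemistry tolerates DMSO, though it does better when DMF makes up most of the volume. As the ratios have had little testing, I will try both 3:2 and 3:1, even if the latter leaves some solid.

Each dry, degassed trial gets 4.4 equivalents of acid-washed zinc, 10 mol% Pd(amphos)2Cl2 and about six equivalents of benzyl iodide, with the peptide added last. I will stir them under argon at 40 °C for up to two days, hoping for at least 80% product and less than 10% debromination. The isolated yield from the better vial will set the batch count and delivery date.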